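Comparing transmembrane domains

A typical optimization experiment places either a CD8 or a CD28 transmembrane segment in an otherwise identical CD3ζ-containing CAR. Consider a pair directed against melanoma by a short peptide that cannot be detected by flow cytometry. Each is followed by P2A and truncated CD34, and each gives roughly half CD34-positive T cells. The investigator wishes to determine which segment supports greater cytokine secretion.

Receptor protein must be verified before cell numbers are matched. Good marker staining can coexist with near-total loss of CAR in just one construct, making failed expression resemble weak signaling. Immunoblot reduced lysates for the intracellular portion of CD3ζ, alongside untransduced cells. The CAR runs at approximately 0.11 kDa per residue, plus glycosylation. Correct its signal for loading, then divide by the marker-positive fraction. Comparable values support CD34 normalization, though they do not prove surface display. A missing band calls for plasmid sequencing and a marker-free retest before the design is rejected.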